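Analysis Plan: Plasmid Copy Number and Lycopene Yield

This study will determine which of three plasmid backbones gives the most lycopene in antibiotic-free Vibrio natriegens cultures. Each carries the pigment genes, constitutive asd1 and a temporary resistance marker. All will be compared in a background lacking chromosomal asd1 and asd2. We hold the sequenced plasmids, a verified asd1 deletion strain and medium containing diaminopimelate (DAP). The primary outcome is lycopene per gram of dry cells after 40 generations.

Each backbone will be introduced before asd2 is deleted. Preparing one empty double mutant on DAP and transforming it three ways would be tidier, but would probably leave us nothing to compare. Supplied DAP does not seem to replace synthesis in this organism, possibly for lack of uptake.

1. **Starting strain.** Of the two active Asd enzymes, only Asd2 remains. The strain's healthy growth will not be taken as evidence that DAP feeding works.
2. **Plasmid checks.** Each backbone must have an origin and marker compatible with the editing plasmid, and must be free of the asd2 guide target and homology arms.
3. **Construction.** We will establish each backbone in the single mutant, then remove asd2 on standard salt-supplemented medium with selection for both plasmids. If a backbone conflicts with the editor, a curable asd1 helper will cover the deletion and remain until that backbone is installed.
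4. **Control.** An empty-vector strain will be edited concurrently on 0.25 g/L DAP. This matters because the concern rests on failed constructions in a single background, which did not test prior complementation. Deletions confined to complemented strains will indicate failed rescue. Failure everywhere will prompt checks of editing and asd1 expression.
5. **Eligibility.** Clones will qualify when PCR primed outside the arms and sequencing show both chromosomal genes absent. DAP dependence is not a criterion, since complemented cells will lack it. A clone retaining asd2 could shed its plasmid and make its backbone look unfairly poor.
6. **Culture.** After curing the editor, we will grow three independently edited clones per backbone for 40 generations without antibiotics. Retention will be the fraction of nonselectively plated colonies that carry the plasmid.
7. **Comparison.** We will compare yields by one-way analysis of variance, treating the clone as the replicate, and report pairwise differences with Tukey confidence intervals beside retention. A backbone with no eligible clone will be recorded as not constructed, rather than as yielding zero.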